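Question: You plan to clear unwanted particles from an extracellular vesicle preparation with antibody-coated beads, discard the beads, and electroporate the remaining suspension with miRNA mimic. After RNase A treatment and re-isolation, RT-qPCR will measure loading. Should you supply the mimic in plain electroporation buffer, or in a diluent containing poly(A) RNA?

Model answer: Beads and dilute RNA in one protocol suggest adsorption, since extensive surfaces gather molecules indiscriminately. Beads bearing lead-capturing DNA, for example, retain several metals regardless of sequence when loaded in dilute buffer. When vesicles are pulsed on antibody beads, adsorbed mimic survives cleanup and masks loading, so those beads need 25 µg/mL poly(A) for five minutes beforehand.

That requires beads and mimic to meet. Here the beads are gone before the mimic arrives, and the vesicles are free.

Use plain buffer. Carrier would have no beads to block, and with free vesicles it can lower measured loading, possibly by impairing RNA extraction. Add the mimic directly, pulse, digest and re-isolate as planned, comparing with the usual unpulsed sample.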